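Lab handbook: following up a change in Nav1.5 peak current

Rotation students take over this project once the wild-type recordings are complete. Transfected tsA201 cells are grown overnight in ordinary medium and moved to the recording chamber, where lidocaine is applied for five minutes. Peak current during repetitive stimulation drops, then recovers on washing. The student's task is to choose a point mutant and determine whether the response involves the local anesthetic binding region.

Use F1760A and compare it with wild type. A different first choice, Y1767A, is warranted when prolonged incubation with a drug such as mexiletine increases current, since that effect can persist without F1760. Here, a five-minute application reversibly reduces current. That is acute block, and the standard mutant suits it.

1. Verify the F1760A plasmid by sequencing, and transfect it in parallel with wild type on several separate days. Matching the batches keeps culture variation from looking like an effect of the mutation.
2. Compensate series resistance, and reduce external sodium to about 15 mM if currents are large. Voltage errors shrink as current is blocked and would otherwise distort the comparison.
3. Measure steady-state inactivation for both constructs, and hold near −140 mV after confirming full availability. Lidocaine favors inactivated channels, so a gating shift can change apparent sensitivity.
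4. Once the current is stable, record a drug-free pulse train using the existing wild-type protocol. This captures any decline caused by stimulation alone.
5. Apply the same lidocaine concentration for five minutes and repeat the train in its presence. Keep pulse duration and frequency identical, because block depends on both.
6. Wash and record once more. Recovery distinguishes drug action from rundown or a failing seal.
7. Calculate block as 1 − (current in lidocaine / current before lidocaine) for the first and final pulses. The first gives resting block, while the final one includes the block that accumulates with use. Each cell serves as its own control, which removes differences in expression.
8. Compare block between constructs, grouping cells by transfection because cells from one batch are not fully independent.

Expect F1760A to weaken use-dependent block markedly, although some resting block may remain. If gating differences cannot account for the loss, report that the response depends on the local anesthetic binding region. This question does not require a second mutant.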